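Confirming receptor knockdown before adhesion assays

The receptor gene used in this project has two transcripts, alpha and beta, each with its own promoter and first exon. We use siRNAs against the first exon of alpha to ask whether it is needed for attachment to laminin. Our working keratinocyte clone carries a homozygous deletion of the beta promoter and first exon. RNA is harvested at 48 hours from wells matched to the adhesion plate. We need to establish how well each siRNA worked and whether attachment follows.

Where cells express several isoforms, an siRNA aimed at one often nudges the others up or down, and each must then be measured for each siRNA. Our clone cannot make beta, because its promoter and first exon are missing from both alleles. Alpha is the gene's whole output, so standard validation applies.

1. Transfect four alpha siRNAs in separate wells. Potency varies between sequences, and two reagents can share a phenotype that additional ones do not support.

2. Include a non-targeting siRNA at the same concentration, plus a second, independently prepared control transfection. The first sets the baseline, and the second shows how much variation comes from handling.

3. Run qPCR for alpha and a stable reference gene, with no-template and no-reverse-transcriptase wells to reveal contamination. One validated receptor assay is sufficient, since there is only one receptor transcript to count.

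4. Subtract the reference Ct from the alpha Ct to obtain ΔCt, which corrects for input. Subtract the control's ΔCt to obtain ΔΔCt. The fraction remaining is 2^(−ΔΔCt), provided both assays approximately double their product each cycle.

5. Report knockdown as 100 × (1 − fraction remaining). This figure fully describes the change in receptor message, and no isoform ratio is needed.

6. Perform three independent transfections. Replicate qPCR wells capture pipetting error but say nothing about how delivery varies from day to day.

7. Check the receptor protein if a suitable antibody is available. A long-lived protein can linger after its message has fallen, which may call for a later adhesion assay.

8. Plot attachment against remaining alpha for all four siRNAs. A defect shared by the effective sequences that deepens with knockdown supports a role for alpha. A defect peculiar to one sequence suggests an off-target effect, which rescue with an siRNA-resistant cDNA can help to test.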